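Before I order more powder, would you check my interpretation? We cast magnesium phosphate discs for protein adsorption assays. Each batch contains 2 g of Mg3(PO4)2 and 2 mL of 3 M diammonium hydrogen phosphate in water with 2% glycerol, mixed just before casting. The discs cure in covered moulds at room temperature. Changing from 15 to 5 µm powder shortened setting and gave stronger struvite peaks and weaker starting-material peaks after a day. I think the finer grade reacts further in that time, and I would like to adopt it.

Your mixing liquid is mainly water, and it wets the powder throughout before the discs harden. That makes your interpretation the natural one: smaller grains expose more surface and dissolve faster.

The case that calls for caution is a premixed paste whose only liquid is water-free glycerol. Such a paste must draw water in from outside, and fine powder seems to choke that supply. It can then form dittmarite, with one crystal water, at the expense of struvite, with six, and convert no more powder than before. A 2% glycerol additive creates no such dependence on outside water. You have no reason on that account to stay with the coarse grade.

I would qualify the finer powder in the ordinary way.

1. Check the size of the new lot by laser diffraction in isopropanol, so that you have a specification for future orders.

2. Cast three independent batches of each grade with the same liquid, proportions, mixing time and cure. Note whether you can fill every mould before the mix stiffens.

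3. At one day, grind samples gently without heating, since heat can decompose struvite. Use Rietveld refinement to quantify all crystalline phases, because peak heights also depend on crystal orientation and crystallinity.

4. Put a number on conversion. Divide each weight fraction by its molar mass, using 245.4 for struvite, 174.3 for newberyite, 155.3 for any dittmarite and 262.9 for Mg3(PO4)2. Add the product values to obtain P, and call the starting-powder value R. The share of crystalline magnesium in the products is P/(P + 3R).

5. Rinse the discs as usual, and confirm that they stay intact in your assay buffer. Rerun your reference protein, because a change of powder can alter the surface available for binding.

If the improvement repeats and the working time is comfortable, order the 5 µm grade and use it for the whole batch.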